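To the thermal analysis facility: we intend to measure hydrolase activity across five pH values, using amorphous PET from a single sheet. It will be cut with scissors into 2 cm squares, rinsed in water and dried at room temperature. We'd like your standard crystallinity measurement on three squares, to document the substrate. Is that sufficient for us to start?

We do hesitate when crystallinity alone is used to describe a prepared substrate, since preparation can stiffen disordered regions without ordering them. With milled PET, some mobile amorphous material can become rigid and less digestible, probably from frictional heat. For powders, we therefore compare the glass-transition step height with that of the starting material.

Such a conversion requires the material to be ground or similarly worked, however, and yours won't be. Scissors disturb only a narrow edge, leaving the faces that the enzyme attacks as they were in the sheet. The standard measurement is sufficient, so send the three squares and begin your pH series.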